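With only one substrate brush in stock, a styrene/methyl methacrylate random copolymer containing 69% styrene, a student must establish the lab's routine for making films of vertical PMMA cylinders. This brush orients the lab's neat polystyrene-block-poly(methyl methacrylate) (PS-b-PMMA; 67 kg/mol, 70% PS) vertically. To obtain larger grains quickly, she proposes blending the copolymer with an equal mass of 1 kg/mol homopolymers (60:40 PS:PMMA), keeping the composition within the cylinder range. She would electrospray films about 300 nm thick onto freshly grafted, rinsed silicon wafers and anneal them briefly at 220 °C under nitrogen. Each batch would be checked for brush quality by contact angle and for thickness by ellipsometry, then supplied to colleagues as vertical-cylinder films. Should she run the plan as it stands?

The attraction of the blend is real, since very short homopolymers should speed up chain motion and grain growth. Equal masses of 70% and 60% PS give 65% overall, which is plausible for cylinders. Such short chains also weaken segregation, and some may evaporate at 220 °C, so composition alone does not guarantee that morphology. But suppose she does get cylinders. What would make them stand up?

They stand when neither interface favors one domain enough to lay them flat. Your evidence that the 69% brush achieves this comes from the neat copolymer, whereas half of the new film consists of chains about ten units long. The five-point change in composition might be tolerable if those chains stayed evenly distributed. However, short chains tend to collect at interfaces, where they lose less conformational entropy than long ones, and they can penetrate a grafted layer. The cylinders would then meet a brush swollen with homopolymer, whose effective preference could differ from that of the bare brush. The range of brush compositions giving vertical orientation could shift or narrow, and nothing yet shows that 69% remains inside it.

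Could the free surface rescue the orientation? PS and PMMA have similar surface energies near 220 °C, so vertical cylinders at the top are plausible. But 300 nm is many cylinder spacings, leaving room for a vertical top layer over horizontal cylinders growing from the substrate. A brief anneal is no sure protection, because the added mobility would speed that growth too. Even a convincing top-view image could therefore mislead her.

Would the batch checks catch this? Contact angle tests the brush before the blend touches it, and ellipsometry, as planned, reports thickness. Both could pass with every cylinder lying flat, and colleagues might find out only when their pattern transfer failed.

She should therefore not run the plan as it stands. Before supplying anything, she should make one blend film and one neat film on the existing brush, using the intended spray conditions, thickness and anneal, and examine their cross-sections by SEM after removing the PMMA. The neat film will help separate a blend problem from a thickness or deposition problem. The blend should become the routine only if its cylinders run vertically down to the substrate.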